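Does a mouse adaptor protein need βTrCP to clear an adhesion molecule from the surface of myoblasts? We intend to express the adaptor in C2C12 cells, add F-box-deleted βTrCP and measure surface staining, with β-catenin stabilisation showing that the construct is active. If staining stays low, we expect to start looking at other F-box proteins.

Test MLN4924 and dominant-negative Cullin1 before leaving βTrCP. The reason follows from what staining measures.

Define the adaptor's effect as E = 1 − (staining with adaptor ÷ staining without). An unchanged E excludes βTrCP only if the construct mimics βTrCP loss for this readout. β-catenin cannot establish that, being a different readout. With Vpu, the construct does rescue one dependent effect while missing another. My own suspicion is that its side effects distort the assay, and I would not assume myoblasts are exempt.

We therefore need other ways to interrupt the pathway. βTrCP works through neddylated Cullin1, so measure E with MLN4924 (1 μM, 24 hours) and separately with dominant-negative Cullin1, alongside vehicle, vector and known-substrate controls.

A fall in E with either points to a cullin ligase without identifying its substrate receptor. Identification requires deleting βTrCP1 and βTrCP2 together, since one can cover for the other, and sequencing all alleles. Their roles can also differ, so restore them individually. If E collapses on deletion and recovers on restoration, assign the adhesion molecule to βTrCP and cancel the wider search.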